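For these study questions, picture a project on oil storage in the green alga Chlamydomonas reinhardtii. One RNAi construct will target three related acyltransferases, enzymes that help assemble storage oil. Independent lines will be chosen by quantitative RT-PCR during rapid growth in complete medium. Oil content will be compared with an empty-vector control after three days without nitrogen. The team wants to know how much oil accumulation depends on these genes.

**1. Why is the selection measurement insufficient?**

It describes well-fed, younger cultures. In the fungus Botrytis cinerea, two of five xylanase genes silenced in tomato-extract culture are expressed above wild type in tomato leaves. It is an open question whether this alga acts similarly. If so, starved cells could be making an enzyme presumed absent.

**2. What should the team measure?**

They should measure each transcript in both media, including the day of oil extraction and an earlier point in starvation, with at least three biological replicates. Primers must lie outside the construct's fragments. A target's quantification cycle minus the mean for stable reference genes is ΔCq. Subtracting the control's value for that medium and day gives ΔΔCq. At efficiencies near 100%, relative expression equals 2^(−ΔΔCq).

**3. Suppose starved cells gave values of 0.1, 0.1 and 1.6. What would follow?**

The average, 0.6, would hide an overexpressed gene that could cause or mask an oil change. The team should withhold conclusions about the family, try a new fragment or deletion, and measure all three again.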